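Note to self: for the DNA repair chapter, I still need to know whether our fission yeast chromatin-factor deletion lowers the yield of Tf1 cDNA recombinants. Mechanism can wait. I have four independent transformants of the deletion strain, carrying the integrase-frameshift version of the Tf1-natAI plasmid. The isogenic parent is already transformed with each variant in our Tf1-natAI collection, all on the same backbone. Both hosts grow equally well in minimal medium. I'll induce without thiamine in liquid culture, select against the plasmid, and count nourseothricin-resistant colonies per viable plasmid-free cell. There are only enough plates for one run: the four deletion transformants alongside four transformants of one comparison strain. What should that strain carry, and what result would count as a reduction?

Your deletion transformants carry the integrase frameshift, and your plates will count cells that remain nourseothricin resistant after losing the plasmid. That requires the marker to be spliced, reverse transcribed and retained. A colony looks the same whether integrase inserted the cDNA or recombination did.

In the deletion strain, the frameshift removes the integrase route, leaving essentially recombination. A parent carrying wild-type Tf1 would have both routes, with integration expected to dominate, so the deletion would look defective even if it did nothing. A parent carrying a protease frameshift or inactive reverse transcriptase would make essentially no cDNA and show only background. The matching integrase frameshift is the one that leaves host genotype as the sole difference.

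Could something else supply resistant colonies? Leftover original plasmid should not, because the intron interrupts its marker. A plasmid that acquired spliced cDNA could, but counterselection should remove it, and spontaneous resistance should be rare. Neither justifies spending your only comparison on a background control.

Could something hide colonies? Equal growth in minimal medium makes unequal opportunity for induction unlikely, and dividing by viable plasmid-free cells handles differences in plasmid loss and general survival. The deletion might reduce expression, splicing or cDNA synthesis, but each would still lower the yield of recombinants. Those possibilities only prevent you from claiming that recombination itself is impaired, and you have left mechanism for later. An early event can inflate one liquid culture, which is why the four transformants, rather than individual plates, are your replicates.

Use four independent parent transformants carrying the same integrase-frameshift Tf1-natAI plasmid. Since frequencies will be low, plate enough cells to expect about a hundred resistant colonies per parent culture. Compare log frequencies, and call it a reduction if the deletion-to-parent ratio of geometric means has a 95% confidence interval entirely below one. An interval spanning one leaves a reduction unproven. I am very sure this is the right comparison, and would expect it to reveal a severalfold drop, although four cultures each could miss a modest one.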